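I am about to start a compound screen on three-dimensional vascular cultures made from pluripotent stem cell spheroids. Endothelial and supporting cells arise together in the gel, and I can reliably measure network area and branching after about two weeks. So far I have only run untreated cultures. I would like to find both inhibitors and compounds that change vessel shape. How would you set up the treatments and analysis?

Run the whole library in two media. Added VEGF and FGF2 favour outward sprouts, while unsupplemented vessels start within the spheroids. Although the finished controls look similar, either medium alone can hide an effect. For example, 8Br-cAMP makes endothelial sheets only with supplements, whereas BMP inhibition leaves less vessel area without them.

After two days in 6 µM CHIR99021, remove it and treat until day 12 in serum-free basal medium, with and without 50 ng/mL VEGF plus 20 ng/mL FGF2. Change the medium every three days. Each plate needs both conditions, each with vehicle controls.

Take images around day 6 and again at days 12–14. Alongside area and branching, score sheets, rounded cells and loss of endothelium. Call a hit whenever a compound exceeds the threshold set from its own medium's controls. To establish medium dependence, test the compound-by-medium interaction using independent differentiations.

The supporting evidence is limited, so begin small. Look for networks in both media, more early sprouts with supplements, and vessel loss with 20 µM DAPT only in supplemented wells.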